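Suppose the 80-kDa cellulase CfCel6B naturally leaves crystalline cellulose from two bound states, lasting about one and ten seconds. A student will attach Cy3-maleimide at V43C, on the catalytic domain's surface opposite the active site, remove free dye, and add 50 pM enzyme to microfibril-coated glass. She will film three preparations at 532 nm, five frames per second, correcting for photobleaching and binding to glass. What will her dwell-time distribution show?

Two bound states with different exit rates should give a dwell-time distribution that is the sum of two exponential decays.

The label could distort this if it changed how the enzyme grips cellulose, which would require it to obstruct the substrate tunnel, disturb a binding face or destabilize the fold. However, Cy3 is under 1 kDa, roughly 1% of the enzyme's mass, and sits at a single surface substitution facing away from the active site, outside the cellulose-binding module. Any small effect there is very unlikely to erase or create a tenfold difference in lifetime. The 0.2-second frames sample even the short state about five times on average, 50 pM keeps the spots separate, and bleaching and glass binding are already corrected for.

She should therefore see a biexponential distribution, with a steep early decay of about one second and a long tail of about ten seconds. These correspond to dissociation rate constants near 1 and 0.1 per second, reflecting the enzyme's natural behaviour.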